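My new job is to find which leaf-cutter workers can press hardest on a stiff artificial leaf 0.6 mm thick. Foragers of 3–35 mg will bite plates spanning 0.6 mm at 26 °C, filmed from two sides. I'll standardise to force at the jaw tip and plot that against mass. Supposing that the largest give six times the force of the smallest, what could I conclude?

Different sizes will meet the same plates at different angles, which makes me pause. When an analysis holds something constant that really varies, the estimated effect inherits the difference. In studies of peak bite force, the optimal angle may shift with size, so assuming a common optimum can distort the scaling exponent.

For that to hurt me, I would have to be claiming something about force at each ant's best angle. But my question concerns a 0.6 mm sheet, and the plates span 0.6 mm. Each worker will open as it would on the sheet. Large ones may well be further from their optimum, but they would be equally far from it on the real task.

I could conclude that the largest press about six times harder at this thickness. I'll use the standardised readings as they stand and label them as force at 0.6 mm.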